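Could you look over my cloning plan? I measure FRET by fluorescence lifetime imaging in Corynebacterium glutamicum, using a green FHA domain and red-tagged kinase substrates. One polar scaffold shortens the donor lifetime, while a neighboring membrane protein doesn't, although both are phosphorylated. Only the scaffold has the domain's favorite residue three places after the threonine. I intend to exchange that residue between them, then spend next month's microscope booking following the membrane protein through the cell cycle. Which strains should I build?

Build diagnostic strains before committing that month. Your exchange may leave the scaffold binding and give the membrane protein nothing. The domain could be touching a second surface on the scaffold, or the scaffold could supply most of the available phosphothreonine because it is plentiful, exposed, or slowly dephosphorylated.

1. Change each protein's phosphorylated threonine to alanine. Record lifetime and polar recruitment, since absent FRET can also reflect tag geometry. Check cell shape in your imaging medium. Removing the scaffold site need not uncover another partner.

2. Try several FHA donors with different peptide preferences. If they all choose the scaffold, availability becomes a serious candidate.

3. Exchange positions −2 to +3 as a diagnostic, and verify that both chimeras are phosphorylated. If that fails to switch partners, don't expect one residue to succeed.

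4. Model the domain with each full-length phosphoprotein in AlphaFold3. Both may dock confidently, so inspect the interfaces and predicted aligned errors for contacts peculiar to the scaffold, including ones beyond the usual binding loops.

5. Put most of your effort into testing that contact. Change about two residues on the scaffold, make a separate change in the facing part of the donor, and then combine them. A homolog that isn't recruited can supply the donor's replacement residues. If the contact matters, expect each change to move the lifetime toward the donor-only value and to weaken polar recruitment.

6. Verify phosphorylation, donor abundance, and acceptor abundance in those strains. Look for bright clumps, because aggregation can imitate lost binding.

7. To retarget, screen other domains or graft the second surface along with the motif, starting without the scaffold's phosphosite. Accept new FRET only if it requires the kinase and the recipient threonine. Then restore the scaffold site and measure again.

Neither retargeting route is proven, and the underlying evidence is limited to localization and predicted structures. Schedule the time course once step 7 works.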